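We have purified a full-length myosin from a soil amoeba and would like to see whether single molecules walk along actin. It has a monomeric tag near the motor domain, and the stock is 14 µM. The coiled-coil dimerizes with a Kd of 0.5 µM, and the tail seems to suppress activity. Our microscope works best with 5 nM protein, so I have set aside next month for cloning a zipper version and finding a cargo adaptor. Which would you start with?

Try the protein you already have. Get an actin chamber ready, dilute the stock to 5 nM, and load immediately, repeating the dilution for every chamber. Nearly 90% of chains are paired in your tube. The 2% predicted at 5 nM applies only after equilibration, and Kd cannot tell you how soon that happens. Even with tail inhibition, an active minority could suffice.

This is established only for myosin X, and your dimers might separate too quickly. Compare fresh and hour-old dilutions before cloning anything. More runs in the fresh one would support dimer carryover.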